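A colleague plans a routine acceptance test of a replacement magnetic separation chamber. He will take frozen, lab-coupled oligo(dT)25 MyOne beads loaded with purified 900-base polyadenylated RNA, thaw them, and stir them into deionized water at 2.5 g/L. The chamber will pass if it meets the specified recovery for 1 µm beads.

This test could pass an inadequate chamber. Frozen beads clump, stirring does not reliably disperse them, and even dispersed loaded beads form easily captured clumps within minutes in water. He should substitute lysis/binding buffer, in which they stay single when stirred despite the salt (15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, pH 7.5). After thawing and before each run, he should probe-sonicate 0.4 L for 1 minute at 52.3 kW/m³. Approve the plan once both changes are made.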